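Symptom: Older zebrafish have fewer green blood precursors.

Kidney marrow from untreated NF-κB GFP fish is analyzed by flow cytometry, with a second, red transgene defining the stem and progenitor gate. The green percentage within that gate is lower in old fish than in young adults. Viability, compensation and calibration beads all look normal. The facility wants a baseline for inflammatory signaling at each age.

Possible causes: Signaling may be lower, but it may also have risen. Weak sustained activity can remain below detection, and strongly activated precursors may differentiate out of the red gate. When positives are rare, their fraction is roughly the detectable activation rate divided by the sum of the GFP loss rate and their excess exit rate. Faster exit alone reduces it.

Action: First, and most importantly, sort fresh precursors regardless of GFP and measure endogenous target transcripts, such as nfkbiaa and il6. Add phospho-p65 if you have an antibody validated in zebrafish.

Next, score GFP in downstream cells from the same fish, looking for a shortfall specific to old precursors. Test induction at both ages in paired aliquots with and without an agonist known to work in fish. Finally, compare self-renewal of sorted green and nongreen precursors, for example by transplantation.

Interpretation: Report reduced signaling only if endogenous readouts fall. If they rise, intact induction and a larger self-renewal deficit in old green cells support loss of activated precursors. This reasoning comes from one mouse line, and confirming exit in fish would take fate tracing.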